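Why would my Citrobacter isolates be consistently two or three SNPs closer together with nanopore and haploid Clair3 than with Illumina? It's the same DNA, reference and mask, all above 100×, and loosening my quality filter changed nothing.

My best bet is that Clair3 is dropping real SNPs before your filter sees them, though the extra Illumina calls could also be false. It can label even well-supported SNPs heterozygous, and --haploid_precise silently discards those.

Take one pair, list the sites that separate them only with Illumina, and view both platforms' BAMs in IGV alongside the raw VCFs. I'd look for these, in order:

- If both platforms' reads support the SNP but Clair3 omits it, rerun without the haploid option and look for a 0/1 call. Accepting all such calls adds more errors than it fixes, so restore only those backed by read counts and a second caller, such as BCFtools or PACU. Pool both callers' sites and recount bases in every isolate, since Clair3's list lacks SNPs dropped in every carrier. Require about 80% support, with both strands agreeing, or assign N.
- If Illumina is clean but nanopore is mixed, especially on one strand, suspect methylation errors. Re-basecall with a current Dorado sup model and use the matching Clair3 model.
- If nanopore is clean but Illumina has mixed bases, odd depth or low mapping quality, short reads are probably mismapping from repeats or plasmids. Require mapping quality of 30 and 90% allele support for Illumina, and extend the mask for this comparison. Your nanopore distances would then be the right ones.
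- If both VCFs contain the SNP, you're losing it downstream. Split multi-base substitutions with bcftools norm -a, and check whether an N in one isolate removes the column for everyone. Running snp-dists on the full masked alignment avoids that.

If it's still unclear, map both read sets to a nanopore assembly of one of the pair, which removes most reference artefacts. Meanwhile, report both distances for any pair near your cluster threshold.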